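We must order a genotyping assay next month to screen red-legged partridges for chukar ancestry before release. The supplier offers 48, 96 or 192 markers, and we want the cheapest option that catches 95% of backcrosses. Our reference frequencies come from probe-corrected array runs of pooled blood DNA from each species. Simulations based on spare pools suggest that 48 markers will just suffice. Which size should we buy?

Before ordering, genotype some pools' birds individually and compare panel Fst both ways against an unchanged reference. Pools, including spare ones, can overstate divergence, perhaps by missing rare shared alleles, so your narrow pass could disappear. Reset apparently fixed frequencies to 0.025 or 0.975 as a start, then nudge each species toward the other until Fst has dropped by at least the discrepancy. Simulate all three sizes again and buy the smallest that still reaches 95%. This precaution has only simulation support, so check known backcrosses if you can.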